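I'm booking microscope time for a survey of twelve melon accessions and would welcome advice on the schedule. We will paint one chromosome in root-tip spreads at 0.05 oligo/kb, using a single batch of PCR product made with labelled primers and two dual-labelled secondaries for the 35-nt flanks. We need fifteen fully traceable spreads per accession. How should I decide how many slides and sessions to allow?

Your slide count depends on the fraction of spreads bright enough to trace, and that may be limited by detecting a duplex as though it were a single strand. Two complementary strands can both settle on a target, but their free tails differ, so labels made for one set of tails leave the other set empty.

Your product carries four tail sequences and you plan to label two. If the sparse regions drop out as a result, you will discard usable spreads and book extra sessions to replace them.

In cucumber, the better method is to co-hybridize four dual-labelled secondaries, both flank sequences and both reverse complements. They brighten the paint even though they can bind each other, and converting the probe to single strands adds little. The evidence is narrow, so treat a gain in melon as something to check in your first session.

Order the four as 33-mers with your primer dye at both ends and make a 10 µM premix. Denature about 1 µL each of premix and probe together in 18–20 µL, then hybridize overnight at 37°C, which adds no extra day. Compare zero, two and four secondaries at identical exposure, where brightness should rise in that order. If it does, calculate your bookings from the number of traceable spreads per slide with four.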